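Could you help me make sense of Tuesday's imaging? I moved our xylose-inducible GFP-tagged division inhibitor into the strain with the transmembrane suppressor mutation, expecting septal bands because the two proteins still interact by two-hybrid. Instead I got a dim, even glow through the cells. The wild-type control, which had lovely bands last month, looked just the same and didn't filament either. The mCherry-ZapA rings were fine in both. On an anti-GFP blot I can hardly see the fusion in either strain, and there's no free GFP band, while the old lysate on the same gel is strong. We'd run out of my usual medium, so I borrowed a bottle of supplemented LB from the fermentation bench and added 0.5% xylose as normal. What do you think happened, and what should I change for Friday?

My best bet is that the borrowed LB contains glucose, which represses xylose-inducible promoters and is a common fermentation supplement. Your control lost both its bands and its filamentation, and the blot shows very little fusion and no free GFP, all of which points to failed induction. The dim glow is probably mostly autofluorescence, so Tuesday tells you nothing yet about the suppressor.

Ask what went into that bottle, and use your usual medium or plain LB for Friday, including for the starter cultures. Beforehand, if you can, split a wild-type control culture into plain LB, plain LB with 0.2% glucose, and the borrowed LB, each with 0.5% xylose, plus an uninduced tube. Induce for your usual time. Bands and filaments only in induced plain LB would confirm a medium problem and implicate glucose.

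If plain LB also fails, make fresh xylose, since a bad stock is the next suspect. If that doesn't help, restreak from the freezer and sequence the construct, as toxic inhibitors select for cells that have lost expression.

On Friday, check that the control has bands before imaging the mutant, and save pellets to compare fusion levels. If the mutant is still diffuse with normal expression, that may be a real recruitment defect, which a positive two-hybrid doesn't exclude.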